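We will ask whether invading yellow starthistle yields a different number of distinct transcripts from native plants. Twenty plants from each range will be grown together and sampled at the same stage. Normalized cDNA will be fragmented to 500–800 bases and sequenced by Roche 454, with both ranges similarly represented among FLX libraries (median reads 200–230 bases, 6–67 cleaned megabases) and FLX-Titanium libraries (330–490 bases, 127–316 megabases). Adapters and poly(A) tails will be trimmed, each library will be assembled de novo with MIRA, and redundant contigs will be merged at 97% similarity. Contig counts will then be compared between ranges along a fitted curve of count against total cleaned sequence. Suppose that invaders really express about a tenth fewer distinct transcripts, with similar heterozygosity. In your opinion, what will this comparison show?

I first wonder about the two chemistries, because longer reads bridge gaps and change the number of contigs obtained per megabase. Chemistry is also tied to depth here, so it will shape the fitted curve. To create or hide a 10% range difference, though, it would have to fall unevenly between ranges, and both are similarly represented on each platform. A platform term can absorb the shared shift. Similar heterozygosity likewise means that alleles escaping the 97% merge should inflate both counts about equally.

Depth matters more for the size of the signal. For a transcriptome of roughly 30 to 50 megabases, the FLX libraries give about twofold coverage at best, so their counts mostly reflect sequencing effort. The Titanium libraries give roughly three- to tenfold coverage, and with normalization their counts should respond to how many transcripts are present.

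I therefore expect invaders to fall below natives on the curve, with fewer contigs for the same amount of sequence. The gap should be slight in the shallowest libraries and approach a tenth in the deepest, where most of the evidence will lie. It would reflect the real difference, although contig counts are not literal transcript counts.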